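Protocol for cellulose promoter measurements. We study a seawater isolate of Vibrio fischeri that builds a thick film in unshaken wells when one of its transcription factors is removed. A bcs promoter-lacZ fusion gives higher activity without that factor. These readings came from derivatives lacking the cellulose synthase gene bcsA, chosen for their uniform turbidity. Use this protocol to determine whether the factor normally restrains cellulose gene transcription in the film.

1. **Make the main comparison in cells that retain bcsA.** A synthase deletion can change a regulator's effect on the promoter, so the existing difference could be negligible in real films. Support for this concern is limited, which is why we test it.
2. Run wild type, the factor mutant, the bcsA mutant and the double mutant together in unshaken wells, with identical reporters, so that only genotype varies.
3. Disperse each well's full contents and check agreement between samples, because film fragments skew turbidity.
4. Compute 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600). If fragments persist, lyse completely and normalize all strains to protein instead.
5. State the factor's effect in each background as a ratio and a difference. Test for unequal ratios with the interaction from a two-way ANOVA on log activity.
6. Reconstruct strains if the effect requires the bcsA deletion, since secondary mutations could explain it. Even if confirmed, it does not demonstrate repression in normal films, so examine other matrix components next.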